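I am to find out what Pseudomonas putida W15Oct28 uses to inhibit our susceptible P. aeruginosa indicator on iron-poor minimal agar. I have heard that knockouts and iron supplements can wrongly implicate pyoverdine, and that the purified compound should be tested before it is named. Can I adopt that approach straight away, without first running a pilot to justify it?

Yes, I can. This is the very pairing and medium in which the problem is known. Losing pyoverdine synthesis or adding iron can remove the zone, yet cells can make normal amounts of pyoverdine without detectable activity. Repeating those two tests as a pilot would settle nothing, because both shut down one pathway.

I will load filtered supernatant from an iron-poor casamino acid culture onto C18, activated with methanol and rinsed with water. After a water wash, I will elute with 70% acetonitrile, remove the solvent and check purity by HPLC.

The dose matters most, so I will match what the producer makes. That amount goes on our usual agar and indicator, both alone and next to the biosynthetic mutant, alongside solvent and iron-loaded controls. Only a full zone from pyoverdine alone, lost on iron loading, would justify crediting iron sequestration. Anything less sends me to fractionate wild-type and mutant cultures in parallel.

I will start the purification now, and my draft will say only that inhibition needs the gene and low iron.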